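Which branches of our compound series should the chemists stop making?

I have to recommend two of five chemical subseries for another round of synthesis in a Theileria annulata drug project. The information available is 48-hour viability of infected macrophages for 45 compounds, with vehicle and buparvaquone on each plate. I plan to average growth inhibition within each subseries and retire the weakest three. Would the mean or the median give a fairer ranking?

Best answer: Either would rank your subseries by their effect on macrophages, and the chemists need a ranking by effect on the parasite. In culture, a compound can remove about as much Theileria as buparvaquone does while its host cells grow normally for days. That is established for MC2646 in T. annulata lines, and its close relatives act similarly in macrophages over two days. Whether your chemistry does so is unknown, but since relatives can share the behavior, you risk retiring a whole active branch.

Get the right measurement before you average anything.

1. Retest all 45 compounds. This matters most, because imaging only the growth inhibitors would preserve any false negatives.
2. Treat infected macrophages at 10 µM for 48 hours, with vehicle and 50 ng/mL buparvaquone in each run.
3. Use DAPI for DNA and anti-H3K18me1 for parasite nuclei, and collect 30 fields per condition.
4. Record host numbers, and score parasite nuclei in at least 50 cells per condition. Do three experiments.
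5. Calculate percent reduction as 100 × (1 − treated nuclei per cell ÷ vehicle nuclei per cell).

Then sort the compounds. Keep those that lower parasite counts with both stains while host numbers match vehicle. Where host numbers fall too, test toxicity in uninfected cells, for which your viability assay is well suited. Where parasite counts match vehicle and buparvaquone lowers them, record no reduction at 10 µM and 48 hours. If buparvaquone also fails, the run is inconclusive and must be repeated.

The resulting numbers describe parasite load in culture, without showing whether the remaining parasites are alive or whether a compound will work in cattle. Plot the individual reductions by subseries, put the toxicity findings beside them, and give the chemists the two branches that best reduce parasites while sparing uninfected cells.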